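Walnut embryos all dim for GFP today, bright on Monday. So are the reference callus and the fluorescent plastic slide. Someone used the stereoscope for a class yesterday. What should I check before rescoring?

Your embryos are probably fine. A plastic slide doesn't lose its fluorescence in a few days, so something has changed on the stereoscope.

Check the filter first, since the class may have left a different set in place or the turret between click stops. You should see a bright, even patch of blue light on white paper at the stage. If it is weak, check that the intensity is up, the shutter is fully open and any neutral density filter is out. Give a mercury lamp about 15 minutes to warm up.

If the blue light looks normal, open the iris in the zoom body fully and check the slider that divides light between the eyepieces and camera. Use Monday's objective and zoom, because fluorescence often looks dimmer at low zoom, and turn off the room and base lights.

If the slide is bright by eye but dim on screen, restore the exposure, gain, binning and display range. Monday's image metadata may have the settings.

If nothing helps, ask whoever ran the class what they moved, and have the lamp hours, alignment and light guide checked. Rescore once the slide and reference callus look as they did on Monday, using another scope if necessary, and don't discard anything on today's scores.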